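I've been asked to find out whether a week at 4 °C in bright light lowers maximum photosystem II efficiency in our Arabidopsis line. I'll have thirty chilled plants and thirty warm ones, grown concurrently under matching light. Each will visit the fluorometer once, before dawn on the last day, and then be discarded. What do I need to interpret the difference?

Each value comes from a dark-adapted plant: weak measuring light gives Fo, a saturating pulse gives Fm, and Fv/Fm = (Fm − Fo)/Fm. The number reflects whatever the plant has been through up to then.

That history would matter if it included earlier readings. There is a preliminary report that chilled Arabidopsis is substantially inhibited when pulsed more often than hourly. If I were tracking individuals all week, I'd start hourly and run matched plants alongside without daytime pulses or dark periods.

But my plants meet the instrument only once, after the treatment is over. No earlier measurement can have stressed them, whether the reported trouble comes from flashes, darkness or something else. A spared group would simply duplicate the plants I already have.

I'll keep both groups dark until measured, use identical instrument settings, and report the difference in mean Fv/Fm with its uncertainty. If the chilled plants come out lower, I'll read that as a response to the treatment.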